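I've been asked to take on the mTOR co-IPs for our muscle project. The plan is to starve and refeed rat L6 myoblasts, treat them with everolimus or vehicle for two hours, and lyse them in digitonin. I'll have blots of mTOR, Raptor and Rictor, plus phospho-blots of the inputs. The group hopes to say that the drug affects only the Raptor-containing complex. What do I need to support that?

Each partner band reflects how much mTOR I capture and how much partner survives the IP with it. In refed 3T3 cells lysed in digitonin, everolimus lowers Rictor as well as Raptor while sparing phospho-AKT S473. That isn't established in L6, but my phospho-blots can only speak for signaling.

I'll divide each partner by precipitated mTOR and compare drug with vehicle in about four matched pairs, since one blot could miss a small drop. If only Raptor falls, I'll report a selective loss. If Rictor falls too, I'll report reduced recoverable association for both.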